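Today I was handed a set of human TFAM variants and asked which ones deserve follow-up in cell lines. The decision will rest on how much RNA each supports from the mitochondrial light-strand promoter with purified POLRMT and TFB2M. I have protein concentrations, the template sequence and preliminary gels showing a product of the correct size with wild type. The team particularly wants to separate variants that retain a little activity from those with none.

What catches my eye is the run of three identical bases at the transcript's start. I want an end-labeled primer so that each RNA counts once, and that run tempts me to anchor it on +4. But the +2 to +4 trimer is poorly used. Retreating to a dinucleotide is no help, since it slips and can pick up +4 early to make that same unproductive trimer.

I will use the 5′-phosphate-labeled RNA trimer covering +1 to +3, which extends well despite the repeat. Otherwise a partly active variant could sink into background, and we would choose the wrong cell lines. I do not know how large that loss would be, so I could not correct it afterward.

With wild type, I will check that the repeated nucleotide gives no ladder, +4 gives one addition, and the complete NTP mix gives run-off. Then I will titrate each variant, because excess TFAM inhibits, using saturating primer and linear-phase samples. I will base the shortlist on curves of primed yield, calculated as input primer concentration times the run-off band's share of the entire lane, including unextended primer.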